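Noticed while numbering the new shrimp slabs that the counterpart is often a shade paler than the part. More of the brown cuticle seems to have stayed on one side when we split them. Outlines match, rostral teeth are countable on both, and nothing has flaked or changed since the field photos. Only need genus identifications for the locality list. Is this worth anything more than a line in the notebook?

No, a line in the notebook is enough. Cuticle rarely divides evenly when a slab splits, and the half that keeps more looks darker. With matching outlines and countable rostral teeth, you have what you need.

Something like "counterpart paler, more cuticle retained on part" will cover it. Give both halves the same number with a and b suffixes, identify from whichever shows the characters best, and carry on with the locality list.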